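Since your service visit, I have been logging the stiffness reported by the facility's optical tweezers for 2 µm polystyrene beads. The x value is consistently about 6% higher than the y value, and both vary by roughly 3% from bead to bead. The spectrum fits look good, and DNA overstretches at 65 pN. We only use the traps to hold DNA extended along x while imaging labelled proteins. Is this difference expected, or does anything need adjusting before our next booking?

Yes, that difference is expected, and nothing needs adjusting. A tightly focused, linearly polarised beam gives slightly different stiffnesses along and across its polarisation, so a steady 6% between x and y is normal. The 3% variation between beads is also typical of their size spread and the calibration uncertainty.

Your good spectrum fits and overstretching at 65 pN show that the force scale is sound along the axis you use. Keep using the x calibration for your measurements, without averaging it with y. At a holding force of 10 pN, a 3% uncertainty is only 0.3 pN, which is negligible for ordinary imaging on extended DNA.

Go ahead with your booking, calibrating at your working laser power and zeroing the force with the DNA slack. It would only be worth contacting the facility if the x to y ratio changed markedly, the fits deteriorated, or the plateau moved by more than a few pN in the same buffer. Do that overstretching check on bare DNA, since bound proteins and intercalating dyes can shift the plateau by themselves.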